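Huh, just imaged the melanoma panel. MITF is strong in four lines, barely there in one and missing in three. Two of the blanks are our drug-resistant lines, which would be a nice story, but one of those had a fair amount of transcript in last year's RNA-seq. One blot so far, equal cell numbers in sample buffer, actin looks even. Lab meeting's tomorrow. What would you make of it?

It's plausible, since MITF loss is a well-known feature of some BRAF/MEK inhibitor-resistant melanomas, but I'd present it as "undetectable in three lines, including two resistant ones, on one blot." The strong lanes and even actin argue against a general technical failure, though they don't establish full MITF recovery.

For the line with transcript, I'd consider these in order:

1. The cells differ from those sequenced. MITF shifts with passage, density and drug exposure. Check tonight whether the RNA came from the resistant or parental cells, and whether they were on drug.
2. The protein is present below detection, perhaps through rapid turnover, which ERK signaling promotes, or incomplete extraction, which can hide a weak band even in SDS sample buffer. Take a longer exposure with the strong lanes covered.
3. The antibody misses the expressed isoform. Compare its epitope with the RNA-seq coverage.

Before the meeting, also pull MLANA, PMEL, TYR and AXL from that dataset. Low MITF targets with high AXL would suggest the line already had little MITF activity. High targets would point to a subsequent change or a detection problem.

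Then propose qPCR and westerns from the same dishes, over three harvests, with each resistant line beside its parent if available. Low RNA and protein would support a changed state, worth backing with STR authentication. High RNA without protein calls for a second antibody and, before chasing turnover, lysing equal pellets in sample buffer with and without 300 mM NaCl, including a positive line. Salt can improve recovery but may not for MITF. If it helps, use it for the whole panel. The resistance story depends on the parents being MITF-positive.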